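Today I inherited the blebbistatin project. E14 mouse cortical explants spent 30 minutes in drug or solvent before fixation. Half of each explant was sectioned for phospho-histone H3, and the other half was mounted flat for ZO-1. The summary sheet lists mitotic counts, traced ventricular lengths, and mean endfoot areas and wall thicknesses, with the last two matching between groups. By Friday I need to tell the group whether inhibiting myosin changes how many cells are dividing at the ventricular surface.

A count per length depends on how widely the cells are spaced as well as on how many are dividing. That becomes a problem when a treatment changes the spacing. Short nocodazole exposures, for instance, can leave the wall thinner and its apical edge some 1.2–1.3 times longer, making mitoses look about 20% scarcer. With such samples I would measure the lengthening relative to vehicle and multiply the treated density by it before drawing conclusions.

Do I have anything like that here? The endfeet cover the same area in both groups, and the walls are equally thick. A given stretch of surface therefore represents a comparable number of progenitors in either condition. Blebbistatin may keep an explant from curling, but a change in curvature does not matter to a length traced along the edge. Ordinary density is the right measure.

I will start by hiding the group labels and confirming that section thickness and cortical region are comparable. I will then spot-check the counts, keeping only positive cells at the ventricular surface, and make sure that nobody drew a straight shortcut across a curved stretch.

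For each explant I will pool its sections and compute 100 × apical mitoses / traced micrometers. Explants from the same embryo and condition will be averaged, since they are not independent replicates. After restoring the labels, I will compare drug with solvent and give the difference with its confidence interval, pairing values wherever one embryo supplied both conditions.

Friday's slide will show those unadjusted densities with the endfoot and thickness measurements underneath. I will describe the outcome as mitotic abundance, because fixed images cannot separate arrival rate from time spent dividing. Experience with these drugs varies from lab to lab, so anyone repeating this under other conditions should recheck the endfeet. For this batch, I can get on with the comparison.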